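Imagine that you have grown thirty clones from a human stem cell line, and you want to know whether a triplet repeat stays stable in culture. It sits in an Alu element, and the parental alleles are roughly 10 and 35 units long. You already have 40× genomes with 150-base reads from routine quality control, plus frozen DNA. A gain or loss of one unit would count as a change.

How many reads actually measure the longer allele? Take half the depth and multiply by (R − L − 2F)/R, with R for read length, L for the repeat plus adjoining homopolymers, and F for each flank. If L is 120 and F is 10, you expect barely one read.

That is probably one reason standard callers can disagree with long-read amplicons more often than not for carriers of such alleles. We know this from only one locus, but you cannot assume yours behaves better.

So let the genomes supply SNP haplotypes, and make amplicons from the parent line and all thirty clones, however tidy their calls look. Prime in unique sequence, run a gel, purify, and collect around 3,000 nanopore reads through each sample's repeat. Call them in TRGT with identical boundaries, and look at the reads for stutter and dropout.

Never switch basecalling models midway, or a software shift could masquerade as mutation. And before you say "exact," check some clones by fragment analysis. More reads will not cure a bias.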